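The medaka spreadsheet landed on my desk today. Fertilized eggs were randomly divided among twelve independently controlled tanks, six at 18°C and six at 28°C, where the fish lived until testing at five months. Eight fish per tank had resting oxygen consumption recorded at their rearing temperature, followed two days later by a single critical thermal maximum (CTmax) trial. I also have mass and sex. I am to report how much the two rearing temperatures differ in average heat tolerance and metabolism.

A quick t-test on 96 fish would probably overstate the precision, because temperature was assigned to tanks and I have only six per treatment. The usual mixed model handles that.

Do the cool readings need anything more? They would if these fish had first been warm acclimated and heat tested. That history can keep CTmax high and metabolism low after a month of cold, although the evidence comes only from killifish. I would then want cold testing first or a longer cold stay, and I would compare orders at each temperature. Even a warm stock tank beforehand would make me pause.

But these medaka lived at one temperature from the egg onward. Each had one CTmax trial, after its respirometry. The cool group has no warm past to carry over, so I can use the ordinary comparison.

1. I will check tank temperature logs, confirm that heating rates matched, and subtract background respiration from the oxygen readings.
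2. I will plot both traits by tank and against mass to catch recording errors.
3. I will fit `CTmax ~ temperature + log(mass) + sex + (1 | tank)`, then use the same predictors for log metabolic rate.
4. I will inspect the residuals at each temperature and allow separate variances if their spreads differ.
5. I will report warm minus cool CTmax in degrees. For metabolism, I will exponentiate the temperature coefficient to get the warm-to-cool ratio at equal mass. Both get 95% confidence intervals with degrees of freedom that reflect the tanks.

The metabolic ratio includes the immediate effect of measurement temperature as well as the effect of rearing, and I will label it accordingly. These data cannot give any single fish's plasticity, but I was asked for group averages, and those can be reported as they stand.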